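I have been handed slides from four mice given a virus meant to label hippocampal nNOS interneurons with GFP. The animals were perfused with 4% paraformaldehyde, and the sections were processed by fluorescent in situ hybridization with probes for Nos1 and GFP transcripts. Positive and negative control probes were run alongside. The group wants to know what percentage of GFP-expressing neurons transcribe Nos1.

The main job is to score every GFP-positive soma against a Nos1 threshold set from the negative control probe. I will settle that threshold before counting and use the positive control to confirm that the RNA survived. Thin confocal planes will help me assign puncta to the right cell. For each mouse, I will then calculate 100 × double-positive somata / all GFP-positive somata.

Does the fixative give me any reason to ask for new animals? It would if I were detecting nNOS protein with an antibody. Routine 4% paraformaldehyde can hide that protein, probably by masking epitopes, and make a well-targeted virus look leaky. Brief fixation at 1% would then be worth the softer tissue.

These slides, however, were probed for RNA. Nothing depends on an antibody reaching an nNOS epitope, and 4% paraformaldehyde is a standard preparation for hybridization. I will count the slides as they are and report the four percentages, describing the result as the share of labeled neurons with detectable Nos1 transcript.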